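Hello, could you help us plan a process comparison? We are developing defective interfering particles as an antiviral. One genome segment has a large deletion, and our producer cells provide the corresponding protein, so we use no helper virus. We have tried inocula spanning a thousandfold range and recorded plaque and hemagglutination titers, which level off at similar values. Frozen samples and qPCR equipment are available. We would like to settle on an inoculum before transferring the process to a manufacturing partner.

Most teams would take the smallest inoculum that still gives full yield. In your system, full yield does not guarantee the active ingredient. Because the host cell does the deleted segment's job, particles can shed that segment and still score in both titrations. When infections begin singly, such particles probably breed true and build up, while shared infections resupply the segment. The penalty can exceed tenfold in antiviral effect.

I suggest organizing the work around a potency assay.

1. Generate comparable material. Cover 0.1 to 0.0001 plaque-forming units per cell in tenfold intervals, stopping each culture at its highest plaque titer because activity deteriorates thereafter. Your frozen samples will serve if they were taken that way.
2. Establish what the particles contain. Use RT-qPCR with a primer specific to the deletion junction, alongside assays for two indispensable segments. Report interfering copies divided by the average reference copies. Consistent references with a declining ratio suggest that the segment is being left behind. Allow for 40–50% variation in qPCR and plaque results by replicating both.
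3. Exclude a competing explanation. Examine each segment by RT-PCR for further deletions. Finding none says nothing about how many particles carry the interfering RNA.
4. Measure potency, which deserves most of your effort. Treat non-complementing cells and include a challenge multiplicity of about 0.01, since one near 10 can obscure the ranking. Express activity as the fold reduction in plaques against an untreated challenge, again on non-complementing cells. Hemagglutination is unsuitable because defective offspring contribute to it.
5. Make the choice on that reduction, using RNA content and plaque titer in combination as supporting evidence. The highest inoculum may provide plenty of RNA with inferior activity.
6. Have your partner repeat these tests at their scale and on any replacement seed.

Use 0.01 as a provisional setting only. This behavior has been characterized in just one influenza system, through bulk RNA measurements, so confirm the ranking with separately produced batches before the transfer.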